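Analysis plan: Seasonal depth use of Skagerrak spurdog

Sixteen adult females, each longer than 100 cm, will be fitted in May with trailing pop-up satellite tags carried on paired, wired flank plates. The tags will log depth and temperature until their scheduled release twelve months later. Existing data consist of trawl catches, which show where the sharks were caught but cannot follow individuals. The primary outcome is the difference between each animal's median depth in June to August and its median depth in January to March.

Anchor every front wire in the cartilage at the first dorsal spine's base, avoiding the hard spine and backbone along a path confirmed in a size-matched carcass. Our outcome requires both seasons from the same animal. With a more rearward, muscle-only attachment, migrating wires can shed tags after some six to seven months, before the winter window opens, and no analysis could restore those records. Because support for the cartilage anchor remains modest, we will report premature endings by cause, treating tags that surface with plates and harness as probable pull-through.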